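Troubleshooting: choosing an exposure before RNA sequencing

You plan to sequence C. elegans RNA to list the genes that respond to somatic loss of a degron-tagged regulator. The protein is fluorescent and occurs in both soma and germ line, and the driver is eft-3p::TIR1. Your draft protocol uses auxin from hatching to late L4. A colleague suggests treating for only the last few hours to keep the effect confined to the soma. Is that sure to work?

No. A shorter exposure is worth trying, but it guarantees neither germline sparing nor adequate somatic depletion.

The concern with the original schedule is that prolonged auxin lets eft-3p::TIR1 deplete some targets in germ cells too, sometimes almost completely. Your gene list could then include responses to germline loss, and any pathway analysis would inherit that ambiguity. Results differ between labs, and other targets or exposure times may behave differently, so test before making libraries.

Treat worms for several durations, all ending at the harvest stage. Image germ cells and soma with and without auxin, subtracting background from animals without the fluorescent tag. Include tagged worms lacking TIR1, since shortening treatment cannot correct depletion that occurs without auxin.

If one duration removes the somatic protein while measurably preserving the germline signal, sequence that condition and report the imaging. If none does, or the signal is too faint to judge, compare sun-1p::TIR1 with a single-tissue driver such as ges-1p::TIR1 under matched exposure. Attribute expression changes to somatic loss only when they appear with germline sparing verified.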